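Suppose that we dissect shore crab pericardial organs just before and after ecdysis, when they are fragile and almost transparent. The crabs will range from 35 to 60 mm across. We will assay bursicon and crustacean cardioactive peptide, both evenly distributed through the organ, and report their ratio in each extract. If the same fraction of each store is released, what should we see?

The range of body sizes might cause concern, but a ratio within one extract cancels the amount of tissue. More striking is that pieces may be left behind during collection. That distorts composition when the missing pieces are richer in one component than another. Ecdysis-triggering hormone, for example, is concentrated on this organ's easily lost bars, so dissection can mimic about 95% depletion against an evenly spread reference.

Here, however, the two peptides share a distribution. A missing piece removes about the same fraction of each, leaving their ratio intact. This is exactly the condition under which one peptide can control for another's recovery. Dissect as usual, assay both from the same extract, and compare ratios between stages. With proportional release, expect no change.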